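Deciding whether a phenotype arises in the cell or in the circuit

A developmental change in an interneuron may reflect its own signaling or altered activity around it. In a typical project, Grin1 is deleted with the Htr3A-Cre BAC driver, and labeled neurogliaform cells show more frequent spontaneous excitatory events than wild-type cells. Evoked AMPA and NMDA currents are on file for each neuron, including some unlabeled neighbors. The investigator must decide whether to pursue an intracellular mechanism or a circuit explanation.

The decision depends on knowing which neurons actually lost receptor function, and the label cannot supply that. With this driver, expect about a quarter of labeled cells to have no synaptic NMDA current, another quarter to have low NMDA/AMPA ratios, and half to remain above 1. The mixture persists from the first postnatal week through the third. A genotype average therefore shrinks the phenotype and hides the most informative comparison.

First, divide each cell's isolated NMDA peak at +50 mV by its AMPA peak at −70 mV. Inspect absolute NMDA amplitudes too, because enlarged AMPA currents also depress the ratio. Next, draw a boundary at the lowest value in controls of the same age and lineage. Finally, compare event frequency across low-ratio cells, labeled escapers, unlabeled neurogliaform neighbors and wild type.

If only low-ratio cells change, a cell-autonomous mechanism is probable. If escapers and neighbors shift with them, pursue the network.

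The expected fractions have little replication behind them and need confirming in each cross. Nkx2.1-Cre, acting on the same allele, leaves almost no escapers for such a comparison.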